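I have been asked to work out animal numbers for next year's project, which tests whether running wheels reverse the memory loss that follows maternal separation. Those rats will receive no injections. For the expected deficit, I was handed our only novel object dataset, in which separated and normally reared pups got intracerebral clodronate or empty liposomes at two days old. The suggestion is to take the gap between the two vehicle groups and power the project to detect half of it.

These scores come from pups that experienced anesthesia, a needle and particles that can alter newborn microglia. The gap could therefore reflect separation plus a second challenge, and prevention by clodronate would look the same either way. That possibility is unproven, but next year's rats might have little deficit to reverse.

I will propose a pilot crossing both rearing conditions with no injection, saline, empty liposomes and clodronate. Within each sex, I will compare the separated-minus-normal differences, with confidence intervals. The uninjected difference should set our numbers, since halving an effect roughly quadruples the animals required.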